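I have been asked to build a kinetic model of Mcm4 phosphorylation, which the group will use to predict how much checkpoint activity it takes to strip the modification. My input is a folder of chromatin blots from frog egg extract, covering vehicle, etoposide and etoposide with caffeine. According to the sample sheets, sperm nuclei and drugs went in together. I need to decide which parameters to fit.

The standard move would be to hold kinase activity constant and assign the whole caffeine-reversible drop to the phosphatase, but that would inflate the checkpoint's strength in every prediction. Etoposide present during sperm decondensation traps topoisomerase II, keeps nuclei undersized and cuts the Cdc7 on chromatin. Caffeine does not bring that Cdc7 back. With its usual surplus of kinase, Mcm4 would probably stay phosphorylated despite checkpoint recruitment of protein phosphatase 1.

So my model needs two terms, one for checkpoint-independent Cdc7 loss and one for checkpoint-dependent dephosphorylation. To separate them, I will request reactions dosed about 30 minutes after sperm, with nuclear formation and checkpoint activation confirmed. I want these run beside time-zero reactions, each with and without 5 mM caffeine, and harvested together.

I will quantify Cdc7, split each Mcm4 band into equal upper and lower halves, and fit 100 × upper signal / total signal.

Not every lab sees the same behaviour. Before fixing the model's structure, I should check that later dosing really preserves nuclear size and Cdc7 here.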